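A biochemist who mixes a cysteine-selective dye with a protein naturally assumes that any attached dye sits on cysteine. Yet if that cysteine is tied up in a disulfide, a long incubation puts the dye on amines instead. The wrongly labelled protein still glows, and can even respond in a binding assay.

The general point is that a reactive compound, given time, attacks whichever suitable group is available, and its product may pass the usual tests.

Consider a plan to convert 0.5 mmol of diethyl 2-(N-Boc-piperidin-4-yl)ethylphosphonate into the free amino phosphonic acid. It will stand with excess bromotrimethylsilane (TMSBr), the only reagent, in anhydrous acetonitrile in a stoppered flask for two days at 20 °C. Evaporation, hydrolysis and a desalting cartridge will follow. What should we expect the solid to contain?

Here too an electrophile has a long wait beside an unintended partner, which gives a slow reaction time to matter. The counterpart of the dye is ethyl bromide, formed as each ester is cleaved, and that of the protein's amines is the nitrogen exposed by loss of Boc. Expect the target, possibly mixed with its N-ethyl derivative in a proportion that must be measured. Desalting is unlikely to separate them, so both would be weighed as product.

Omitting base is no dependable protection, since this dry mixture need not generate enough acid to keep the amine protonated. And whereas the biochemist can use less dye, our electrophile arises from the desired reaction itself and has to be trapped. Before adding about eight equivalents of TMSBr at 0 °C, add 3-mercaptopropyl silica together with triethylamine. Three to four equivalents each of thiol and base is a starting point, which here means 1.5–2 g of silica loaded at 1 mmol/g. Stir at room temperature, filter, hydrolyse and desalt, then confirm by proton NMR that no N-ethyl group is present.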